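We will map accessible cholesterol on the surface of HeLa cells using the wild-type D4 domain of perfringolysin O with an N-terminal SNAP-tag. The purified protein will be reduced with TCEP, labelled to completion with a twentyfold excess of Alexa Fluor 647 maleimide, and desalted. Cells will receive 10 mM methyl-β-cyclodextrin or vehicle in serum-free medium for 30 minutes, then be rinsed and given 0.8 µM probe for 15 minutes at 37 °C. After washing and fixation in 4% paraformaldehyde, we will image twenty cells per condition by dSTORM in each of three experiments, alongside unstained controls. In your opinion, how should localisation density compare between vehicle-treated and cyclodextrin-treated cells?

Cyclodextrin should sharply reduce D4 binding, provided the labelled probe still recognises cholesterol. An N-terminal tag is well tolerated, but the maleimide is a problem. Wild-type D4 has one cysteine, Cys459 in full-length numbering, within the conserved undecapeptide that contacts the membrane. Labelling to completion puts a bulky, charged dye there on essentially every molecule, which should largely abolish binding. Unstained controls would not reveal the cause.

Label the SNAP-tag with benzylguanine-Alexa Fluor 647 instead, and vehicle-treated cells should give much higher density than depleted cells. With the protocol as written, expect sparse, mostly nonspecific localisations in both groups, with little difference between them.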